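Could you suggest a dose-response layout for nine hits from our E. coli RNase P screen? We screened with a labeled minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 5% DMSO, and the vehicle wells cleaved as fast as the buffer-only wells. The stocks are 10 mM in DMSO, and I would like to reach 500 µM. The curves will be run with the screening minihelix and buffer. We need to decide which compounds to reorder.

Go ahead with your DMSO stocks. Solvent becomes a concern when a follow-up changes the substrate and buffer: RNase P that copes with 30% DMSO on a minihelix in high magnesium and salt may cope with only about 2% on a pre-tRNA mimic with less of both. That is when PEG 200 stocks are worth making. You are keeping the screening reaction, and your top dose requires 100 × 0.5 mM / 10 mM = 5% DMSO, which your controls already show is harmless.

Make ten threefold dilution points in DMSO and add each at one twentieth of the reaction volume, in triplicate. Include your usual vehicle, buffer-only and no-enzyme wells. Take slopes from the linear phase, subtract the no-enzyme slope, and divide by the corrected vehicle slope. Fit activity against log concentration to obtain each IC₅₀.

Before reordering, confirm inhibition on a denaturing gel, because fluorescence can give false hits, and check whether the compounds simply bind the minihelix. Report the potencies together with the substrate and buffer you used.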